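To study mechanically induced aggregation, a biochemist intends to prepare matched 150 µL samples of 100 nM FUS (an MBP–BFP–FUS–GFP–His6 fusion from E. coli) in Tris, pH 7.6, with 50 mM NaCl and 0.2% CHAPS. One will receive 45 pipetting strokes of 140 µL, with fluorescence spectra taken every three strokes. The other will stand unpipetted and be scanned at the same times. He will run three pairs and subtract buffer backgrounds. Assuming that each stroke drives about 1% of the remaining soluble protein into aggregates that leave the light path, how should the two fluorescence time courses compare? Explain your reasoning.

At 100 nM, fluorescence is proportional to the amount of fusion protein in the light path. Each stroke leaves 99% of the remaining soluble protein, so after n strokes the background-subtracted signal is 0.99ⁿ of its starting value. That is a loss of about 3% between scans, leaving 86% after 15 strokes, 74% after 30 and 64% after 45.

One might wonder whether the MBP or BFP tags, rather than FUS, drive the aggregation. That would matter for assigning the behaviour to FUS itself, but it cannot alter this comparison. Both samples contain the same construct, the loss per stroke is given, and the fluorophores leave with the protein whichever domain is responsible.

The standing sample experiences the same waiting time and illumination, so any bleaching or slow spontaneous loss is shared.

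The unpipetted trace should therefore stay approximately flat, while the pipetted trace declines along a shallow exponential, finishing at about 64% of the control.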